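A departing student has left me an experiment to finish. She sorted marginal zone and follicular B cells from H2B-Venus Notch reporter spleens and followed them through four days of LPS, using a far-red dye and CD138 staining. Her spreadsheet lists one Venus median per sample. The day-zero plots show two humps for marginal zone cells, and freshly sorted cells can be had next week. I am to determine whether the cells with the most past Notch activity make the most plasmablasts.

Those two humps at day zero matter, because a single median could land between them and describe hardly any cells. It is normal for about half of marginal zone cells to be fainter than typical follicular cells. That half keeps Hes1 high and has more Ki-67, Irf4 and Blimp1, so my likeliest plasmablast precursors may look the least signaled.

I will gate at the valley and replace her median with the dim percentage and the bright hump's median. For day four, I will hold generation constant and count Venus-low cells at increasing CD138 levels. I expect their share to grow, which division number cannot explain.

Were they dim all along, or did they lose protein faster? Next week I can sort the humps apart, assay Hes1 and Dtx1, and culture each. I will compare background-subtracted Venus with its starting value divided by 2^n after n divisions, wherever that prediction clears background. A shortfall would suggest extra loss. The mechanism remains unproven, and I will not rank Notch histories on brightness alone.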